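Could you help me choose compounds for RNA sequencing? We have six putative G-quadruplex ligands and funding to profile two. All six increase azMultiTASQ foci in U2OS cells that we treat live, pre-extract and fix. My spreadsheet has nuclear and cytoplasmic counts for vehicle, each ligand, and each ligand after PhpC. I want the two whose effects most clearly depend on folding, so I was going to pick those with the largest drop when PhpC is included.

Hold the sequencing order until you have a PhpC-only baseline. With your staining, PhpC can generate extra foci on its own, sometimes several times the usual cytoplasmic number. A well-suppressed ligand could show no drop at all, and your shortlist could simply favor the strongest inducers.

First, repeat the imaging with vehicle (V) and PhpC alone (P) alongside every ligand (L) and combination (PL). Use each ligand's lowest reliably active, subtoxic dose for four hours, adding 20 µM PhpC an hour beforehand.

Second, retain ligands with L/V convincingly above one. Calculate R = (PL/P)/(L/V) per compartment in each biological replicate, and test log R across replicates.

Third, shortlist those with R consistently under one, provided that PL − P is also under L − V and the spots remain countable. A raised P can otherwise flatter every compound, so record P/V too.

Finally, since this imaging approach has only modest support, confirm your favorites with γH2AX in the same four groups, allowing for higher ligand doses. Sequence the two with the most reproducible suppression in both readouts.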